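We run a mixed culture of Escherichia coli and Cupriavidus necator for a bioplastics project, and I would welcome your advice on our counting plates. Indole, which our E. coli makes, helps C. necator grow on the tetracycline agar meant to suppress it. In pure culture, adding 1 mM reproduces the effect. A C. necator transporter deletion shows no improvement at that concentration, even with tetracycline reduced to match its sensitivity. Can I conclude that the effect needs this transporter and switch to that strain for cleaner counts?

Hold off on switching. The deletion might respond at a different indole concentration, possibly one that your E. coli supplies. Such shifts are known mainly from qualitative Pseudomonas work with ampicillin, so check your organism directly.

Keep your matched tetracycline doses, and spot dilutions of each pure C. necator strain across 0, 0.1, 0.25, 0.5 and 1 mM indole, with parallel antibiotic-free plates. If nothing rescues the deletion, widen the search to 0.05 mM, 2 mM if tolerated, and nearby tetracycline doses. Enclose the concentrations separately, away from E. coli, because indole travels as vapour. Count everything after the same incubation time.

At each concentration, divide the tetracycline count by its antibiotic-free partner. Divide that fraction by the one without indole and take log10 to get protection. Empty spots give only limits. Note any harm from indole alone, and retest scattered survivors after growth without either compound.

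Repeatable rescue at any concentration means the effect can occur without the transporter. Dependence within this range is supported only if the response stays flat and returns when you restore the gene.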